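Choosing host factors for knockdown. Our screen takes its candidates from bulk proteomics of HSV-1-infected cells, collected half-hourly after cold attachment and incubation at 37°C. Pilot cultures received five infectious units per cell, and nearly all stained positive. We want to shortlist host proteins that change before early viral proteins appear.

Collect a sharper series before ranking, because mixed stages obscure closely spaced events.

1. Take cold-bound cultures straight to 39°C and maintain it. This tightens onset most. Stricter entry timing achieves little, as much variability seems to originate within nuclei.
2. Infect at a multiplicity near 20, which reduces the earliest cells' head start even when infection is already nearly universal.
3. Pair every harvest with a 39°C mock to exclude heat responders.
4. Check a native viral protein cell by cell at both temperatures, because evidence mostly concerns a heat-responsive reporter in Vero cells.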